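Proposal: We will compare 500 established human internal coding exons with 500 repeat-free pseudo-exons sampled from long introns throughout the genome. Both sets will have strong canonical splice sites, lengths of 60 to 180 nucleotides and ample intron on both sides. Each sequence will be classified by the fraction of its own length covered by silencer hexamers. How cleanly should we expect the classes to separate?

Review: The measurement has no reference to where each sample came from. If the starting level varies from site to site, that variation spreads out both groups, and a real local difference becomes hard to see.

In this design, regional silencer content supplies the spread. Pseudo-exons from silencer-poor stretches will be called real, and true exons from silencer-rich stretches will be rejected. I expect separation only modestly better than chance, which could persuade the authors that silencers carry little information.

Much of that information is in the flanks. Real exons have fewer silencers than pseudo-exons, but their adjoining introns have more, so the difference is a better classifier than the exon alone.

Please score (De − Di) / max(De, Di). De is coverage in the exon after removing three nucleotides from each end. Di is pooled coverage in 100 nucleotides of each intron, excluding the 20 preceding and 6 following the exon. Count overlapping matches once per position. Overlap between the classes will remain, but expect roughly seven correct calls in ten, with exons averaging near −0.4 and pseudo-exons near zero.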